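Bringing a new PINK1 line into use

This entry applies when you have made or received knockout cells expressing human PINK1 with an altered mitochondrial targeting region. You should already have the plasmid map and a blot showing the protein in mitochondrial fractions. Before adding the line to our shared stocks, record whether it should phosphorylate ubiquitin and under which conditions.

1. Predict from the route, because abundance does not establish activity. Membrane-anchored fusions may stay silent even when depolarized, probably by bypassing TOM, despite reported Parkin recruitment.
2. Confirm that everything from Ile111 onward remains, because activation needs the predicted helix there to contact the C-terminal extension.
3. Blot phospho-Ser65 ubiquitin after three hours of vehicle or 10 µM CCCP, because results vary between labs and yours need checking.
4. Include wild type, inactive D384A and the fragment's HSP60 presequence fusion, which separates targeting from truncation.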